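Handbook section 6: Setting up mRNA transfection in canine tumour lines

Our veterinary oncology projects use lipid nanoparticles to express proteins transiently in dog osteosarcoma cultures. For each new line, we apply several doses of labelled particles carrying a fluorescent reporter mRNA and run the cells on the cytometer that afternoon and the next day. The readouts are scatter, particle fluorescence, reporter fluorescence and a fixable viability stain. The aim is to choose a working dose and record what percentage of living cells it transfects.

The usual approach is to draw one scatter gate and accept all dye-negative cells as alive. Its flaw is that particle-damaged cells can pass both filters. They contain plenty of particles but almost no reporter, so toxicity looks like inefficient delivery.

1. Remove debris and doublets, then view each dose beside untreated cells. Gate any population with reduced forward scatter and similar side scatter separately, because this is where the damaged cells appear.

2. Incubate unfixed cells with propidium iodide (PI, 5 µg/mL) and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes at room temperature, protected from light. Annexin binding requires the calcium. Add more buffer and acquire unwashed. To avoid fluorophore clashes, use matched wells with unlabelled particles and non-fluorescent cargo.

3. Compare these stains with the fixable dye on particle-treated cells, since heat killing does not reproduce this injury. PI/Annexin V detects practically the whole damaged population, whereas eFluor 450 can overlook around half. That estimate comes only from human HeLa cells at one dye concentration and may not hold for dog cells.

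4. Count only stain-negative cells in the main population as living, and **back-gate all particle-positive, reporter-negative events onto scatter.** This step determines the interpretation. Low-scatter, stain-positive cells are damaged or dying, while healthy ones may have delayed expression or poor endosomal escape.

5. Calculate h = (d − e)/(1 − e) to size the error. Here d is the damaged fraction of singlets, e is the fraction removed by the dye, and h is the damaged share of the conventional live gate. If damaged cells express nothing, transfection is understated by that proportion.

6. Tabulate absolute counts, frequency, uptake and expression for both populations at every dose and time. Otherwise, strict gating or overnight cell loss can make a toxic dose look attractive.

Conventional gating is acceptable where scatter stays unchanged and the stains agree.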